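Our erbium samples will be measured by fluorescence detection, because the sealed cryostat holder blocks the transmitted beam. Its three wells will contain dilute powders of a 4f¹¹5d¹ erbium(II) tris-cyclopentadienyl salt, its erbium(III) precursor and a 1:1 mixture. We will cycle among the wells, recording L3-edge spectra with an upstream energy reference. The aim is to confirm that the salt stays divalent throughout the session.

The added electron occupies 5d, so the main peak will move by about 1 eV at most, whichever detector is used. We will therefore judge integrity from d²μ/dE², calculated from normalized fluorescence spectra with a shared grid and minimal, identical smoothing. In each cycle, we will locate the precursor's separate minimum 2–3 eV below its peak and require a weaker counterpart in the mixture. The salt will pass as predominantly divalent if that minimum is missing at comparable noise. Its emergence in later cycles will be treated as qualitative evidence of oxidation.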